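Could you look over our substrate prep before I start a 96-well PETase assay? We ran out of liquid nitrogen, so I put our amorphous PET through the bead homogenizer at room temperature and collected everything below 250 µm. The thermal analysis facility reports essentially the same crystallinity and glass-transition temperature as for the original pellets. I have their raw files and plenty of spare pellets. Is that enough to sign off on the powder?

You need one more number from those files: how tall the glass-transition step is. Homogenizing can convert easily digested mobile amorphous PET into a tougher, rigid amorphous form without adding crystals. The transition's temperature does not tell you how much mobile material remains, but its height does.

Ask the facility for heat-capacity-calibrated first heatings, three per material. Project the baselines from before and after the transition to its midpoint, and divide the offset in W/g by the ramp rate in K/s. If peaks crowd the baselines, request a modulated run and use its reversing signal.

Divide that result by 0.405 J/(g·K) for your mobile fraction. Then subtract the mobile fraction and their crystallinity, calculated using 140 J/g, from one for your rigid fraction.

Sign off only if all three agree with the pellets. Five percentage points is an untested starting allowance for each amorphous fraction, so compare it with your scatter. If mobile has clearly given way to rigid, wait for nitrogen, pre-freeze new pellets and keep them cold throughout grinding.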